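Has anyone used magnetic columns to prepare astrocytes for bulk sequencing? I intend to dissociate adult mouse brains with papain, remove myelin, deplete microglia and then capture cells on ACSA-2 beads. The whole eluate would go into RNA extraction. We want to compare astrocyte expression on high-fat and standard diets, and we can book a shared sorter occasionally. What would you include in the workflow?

A column gives you no gate to draw between bright and moderately labelled material. That matters because, in fluorescence sorts of papain-dissociated adult brain, including ACSA-2-intermediate events raises both neuronal and endothelial markers, even after immune cells and oligodendrocytes are excluded. Whether bead selection behaves likewise isn't established, so test your eluate.

Split a pilot suspension into unsorted material, a bead-selected fraction and two sorted fractions, one ACSA-2-high and one high plus intermediate. For the sorts, gate live singlets negative for CD45, CD11b and O1. Record yields and run qPCR for Aldh1l1 and Aqp4, for neuronal Tubb3 and Snap25, and for endothelial Pecam1 and Tie1. Don't skip the neuronal genes on the grounds that adult neurons rarely survive, since extraction recovers RNA from anything retained.

The high-only fraction is your benchmark, and even it will carry traces of both signals. If the beads deplete both comparably, use them and repeat the marker check in your sequencing data. Otherwise, book the sorter and collect only high cells for both diets.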